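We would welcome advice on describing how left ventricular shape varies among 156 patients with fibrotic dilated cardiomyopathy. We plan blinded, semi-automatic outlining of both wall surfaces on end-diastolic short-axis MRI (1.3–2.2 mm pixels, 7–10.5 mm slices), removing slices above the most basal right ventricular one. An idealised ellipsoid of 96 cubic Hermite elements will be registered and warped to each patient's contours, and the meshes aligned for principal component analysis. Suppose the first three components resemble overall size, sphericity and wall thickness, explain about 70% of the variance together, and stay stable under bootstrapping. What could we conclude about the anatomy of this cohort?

The detail that stands out is that every mesh starts as the same smooth ellipsoid, which raises the question of whether the components describe the patients or the template. For the template to dominate, the mesh would have to be too stiff to follow the contours, leaving errors comparable to the differences between patients.

That is unlikely here. Ninety-six cubic Hermite elements provide ample freedom to follow a dilated ventricle, and each mesh is warped to that patient's own inner and outer surfaces. Fitting errors should be roughly a millimetre or two, around the pixel size, whereas cavity diameters and lengths in such a cohort differ by centimetres. Wall thickness has a narrower margin, but it varies by several millimetres and is estimated from many contour points. Smoothing mainly removes small local irregularities. Any template shape shared by all the meshes goes into the mean, which is subtracted before the components are calculated. Reporting the contour-to-mesh distances will document the fit.

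You could therefore conclude that end-diastolic left ventricular anatomy in this cohort, below your basal cut-off, varies mainly in overall size, in how globular or elongated the chamber is, and in wall thickness. Together these patterns account for about 70% of the modelled shape variance, and their bootstrap stability indicates that they do not depend on a few unusual patients. Each patient's three scores provide a compact, anatomically meaningful description of their ventricle.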